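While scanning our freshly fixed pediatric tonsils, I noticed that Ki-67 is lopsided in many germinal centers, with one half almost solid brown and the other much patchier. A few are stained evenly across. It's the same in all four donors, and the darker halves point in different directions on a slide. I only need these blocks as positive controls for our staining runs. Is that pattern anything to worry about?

No, that's normal germinal center polarization, and it's just what you want in a Ki-67 control. The almost solid half is the dark zone, packed with rapidly dividing centroblasts. The patchier half is the light zone, where fewer cells are cycling and B cells are being selected among follicular dendritic cells and helper T cells.

The directions vary because light zones tend to face the nearest crypt epithelium, and the crypts branch throughout the tonsil. Your section also cuts each follicle at a different angle, so the evenly stained ones have usually been caught through just one zone. A fixation or staining artifact would tend to follow the tissue edge or run across the slide, regardless of individual follicles.

Go ahead and use the blocks. Choose an area with several clearly polarized germinal centers and some squamous epithelium. In a good run, you should see strong nuclear staining in nearly all dark zone B cells, more variable staining in the light zone, and a mostly negative mantle zone. The epithelium gives you a second check, with positive parabasal cells and negative superficial layers.

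Save a scan from a good run as your reference, and pay most attention to the weaker light zone nuclei, since they will reveal a drop in sensitivity while the dark zone still looks convincingly brown.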